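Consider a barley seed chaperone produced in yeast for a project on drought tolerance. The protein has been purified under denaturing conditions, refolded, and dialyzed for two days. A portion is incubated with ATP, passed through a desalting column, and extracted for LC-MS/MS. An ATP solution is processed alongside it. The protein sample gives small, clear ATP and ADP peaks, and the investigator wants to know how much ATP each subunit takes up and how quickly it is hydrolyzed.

The essential control is an extract of chaperone that has never been given ATP. Expression hosts are rich in nucleotides, and some can accompany a protein even through 6 M urea and long dialysis. A protein-free blank cannot contain this material, so subtracting that blank alone overstates uptake and makes old ADP look like product. Evidence for such retention is limited, and no standard correction exists. Measure every preparation, expecting traces that matter most when occupancy is low.

Begin by extracting some freshly purified protein. Then prepare four replicated incubations: protein with ATP, the same batch without ATP, ATP alone, and buffer alone. Withdraw unseparated aliquots at the start and at intervals. Desalt the remainders identically and measure recovered protein. Extract all samples with 80% methanol containing labeled internal standards.

Calibrate in a matrix confirmed to be free of nucleotide. A curve prepared in chaperone extract hides the background in its intercept and must be treated as standard addition. Run solvent blanks before the ATP-free controls, and resolve ATP from ADP chromatographically because ATP fragments to ADP in the source.

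For each nucleotide, use moles and each sample's own recovered monomer:

- Total occupancy = (protein with ATP − ATP alone)/monomer.
- Baseline occupancy = (protein without ATP − buffer alone)/monomer.
- Net gain = total occupancy − baseline occupancy.

Report all three, and claim uptake only if the gain exceeds replicate uncertainty. A substantial baseline calls for ATP labeled differently from the standards, since replacement of host nucleotide produces no net gain. Losses during desalting make occupancies lower bounds, and rapidly dissociating complexes need an equilibrium method.

Obtain turnover from the unseparated aliquots by subtracting the ADP formation rates of ATP alone and protein alone from the complete reaction's rate, then dividing by monomer concentration. Confirm it with phosphate release, a mock purification, and active-site mutants, each with its own baseline.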